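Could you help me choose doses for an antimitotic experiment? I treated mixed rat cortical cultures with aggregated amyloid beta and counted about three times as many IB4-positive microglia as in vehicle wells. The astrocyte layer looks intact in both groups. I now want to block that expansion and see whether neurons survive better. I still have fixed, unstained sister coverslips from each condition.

Before choosing doses, establish that the population expanded. IB4 can pick out round, activated microglia while losing ramified ones against astrocytes. Your vehicle wells would then be undercounted most, and rounding alone could produce a threefold rise. Support for this is qualitative, so test it on your spare coverslips.

First, stain both conditions together with anti-Iba1, starting at 1:800 overnight at 4°C, followed by a Cy5 secondary, a nuclear stain, and FITC-IB4 in buffer containing calcium. Make sure thin processes show in the vehicle group.

Next, photograph ten or more random fields per culture without consulting the lectin signal. Score IB4 alone, then uncover Iba1 to see which cells were missed. Calculate total density from all nucleated Iba1-positive bodies, and separately calculate the proportion that are round and IB4-bright.

If that proportion rises while total density holds steady, you have no net expansion to block, and I would investigate activation with MHC II or IL-6. If total density also rises, confirm division with EdU, then titrate your antimitotic against Iba1 counts.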